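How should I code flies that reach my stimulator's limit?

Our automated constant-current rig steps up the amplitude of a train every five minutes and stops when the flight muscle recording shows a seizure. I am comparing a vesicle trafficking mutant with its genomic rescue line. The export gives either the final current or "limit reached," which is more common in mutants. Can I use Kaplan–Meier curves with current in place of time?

Only after checking that the program leaves thresholds unchanged. Censoring treats "limit reached" as meaning that the fly needed more current all along. However, subthreshold trains can apparently make flies harder to seize afterward, even with five-minute gaps, and genotypes can differ in this. Regulating current still exposes each fly to all those earlier trains.

Write a second program that begins comfortably above the typical current at which your responders seize. Keep the upper steps, maximum, train settings, and gaps identical. Randomly allocate unstimulated flies from both lines to the two programs, and verify with single pulses that non-responders retain giant fiber responses.

Now compare each line's fraction seizing across programs. With fixed thresholds, any fly whose threshold lies below the maximum should seize either way. If skipping the weak steps raises that fraction, drop the censored analysis and report mutant versus rescue for each program, using Fisher's exact test.

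The effect has little evidence behind it so far, and your lines may not show it. Inspect confidence intervals before declaring agreement, though, because small groups can hide substantial differences.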